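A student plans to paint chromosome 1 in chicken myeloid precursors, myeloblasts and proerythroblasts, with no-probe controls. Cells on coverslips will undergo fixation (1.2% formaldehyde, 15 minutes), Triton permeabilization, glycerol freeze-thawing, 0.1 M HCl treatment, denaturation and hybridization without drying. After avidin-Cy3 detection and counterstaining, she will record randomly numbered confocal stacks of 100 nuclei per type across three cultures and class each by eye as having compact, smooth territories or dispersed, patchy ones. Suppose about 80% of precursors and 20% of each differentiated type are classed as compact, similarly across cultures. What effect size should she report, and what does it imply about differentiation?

Let's first ask what this protocol relies on. Three-dimensional FISH was developed largely on cultured mammalian cells, and it needs nuclei that can be crosslinked, permeabilized and denatured while keeping their large-scale arrangement. Our chicken cells have ordinary, active nuclei, and even the proerythroblasts are well short of the extreme condensation of mature erythrocytes. Chromosome 1 is also large enough for its texture to be resolved.

We might wonder about 1.2% formaldehyde, which is milder than the usual 4%. Acid and heat disturb fine chromatin structure, but to explain this result they would have to break up whole territories in two cell types while sparing a closely related third. With identical processing and no drying, that is unlikely, and gross damage should show in the counterstain.

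Could the observer create the difference? Judging texture is subjective, but the stacks are randomly numbered. Nuclear shape might hint at identity and sway borderline calls, yet we would need type-dependent misclassification of about 60 nuclei per hundred, repeated across cultures. Random mistakes would tend to shrink the gap.

So we report a fall of 60 percentage points in compact nuclei, from 80% to 20%, for each differentiated type. A rough 95% interval is 49 to 71 points, treating nuclei as independent, with the culture values shown alongside. Equivalently, precursors are four times as likely to be classed as compact. Differentiation along both lineages is accompanied by more dispersed chromosome 1 territories, although these scores do not measure the change in volume or establish its cause.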